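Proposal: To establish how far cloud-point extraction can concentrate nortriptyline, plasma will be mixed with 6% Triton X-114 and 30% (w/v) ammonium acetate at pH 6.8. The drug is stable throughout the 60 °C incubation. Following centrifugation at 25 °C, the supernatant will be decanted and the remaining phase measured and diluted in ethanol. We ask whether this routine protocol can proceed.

Review: Heat damage would be the usual objection, but the drug's stated stability answers it.

Less obviously, the extract is defined only by what has been taken away. Such bookkeeping assigns every unnoticed component to the quantity of interest. In rehydration research, counting all fluid not passed as urine as retained makes concentrated milk drinks look better than they are, because some of their water leaves through the bowel.

Here the supernatant is the loss that gets noticed, while water below the extract would be booked as surfactant. The volume would be too large, and the authors would underrate their method's concentrating power.

That is what happens in this system at 20–30% ammonium acetate, which produces an aqueous layer on each side of the surfactant-rich phase. Decanting clears only the upper side. I recommend approval once the protocol requires passing a microsyringe to the tube bottom, slowly withdrawing the lower layer, and re-spinning to check its removal, all before measurement or dilution.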